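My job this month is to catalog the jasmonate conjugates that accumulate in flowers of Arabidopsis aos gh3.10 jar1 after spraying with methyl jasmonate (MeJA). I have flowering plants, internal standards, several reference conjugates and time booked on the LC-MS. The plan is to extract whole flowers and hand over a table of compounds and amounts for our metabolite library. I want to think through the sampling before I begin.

The peaks will come from what the plants do with the MeJA I supply. The aos mutation removes their own jasmonate production, sprayed MeJA is converted to jasmonic acid, and the remaining enzymes make whatever conjugates they can. Extraction pools those products across the flower.

When would pooling mislead me? It would if I used it to argue that a conjugate had reached its target and was inactive. Homemade JA-Ile sprayed on aos appears in flowers along with its metabolites, yet those plants stay essentially sterile, while MeJA rescues aos reliably. A negative fertility test on a conjugate needs reproducible rescue by identically delivered JA-Ile before it means anything. But my table only lists compounds and amounts. It makes no claim about activity or about which cells received anything, so whole flowers are the right sample and I need no JA-Ile rescue group.

1. I'll spray one set of plants with MeJA and another with vehicle, recording the dose and timing. The sets will live apart because MeJA is volatile.
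2. I'll collect flowers of comparable stages at a fixed interval after spraying, keeping material from different plants as independent replicates.
3. I'll weigh and freeze the samples promptly, then grind and extract them with internal standards added.
4. I'll run the extracts with blanks and reference conjugates, matching retention times and fragmentation. Peaks without a reference will get tentative names.
5. I'll compare treated and vehicle samples and give amounts per fresh weight wherever I have a calibration. This mutant makes no detectable JA-Ile from supplied jasmonic acid, so a missing JA-Ile peak won't by itself suggest a bad extraction.

I'll head the table "Conjugates in whole flowers after MeJA treatment" and start spraying as planned.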